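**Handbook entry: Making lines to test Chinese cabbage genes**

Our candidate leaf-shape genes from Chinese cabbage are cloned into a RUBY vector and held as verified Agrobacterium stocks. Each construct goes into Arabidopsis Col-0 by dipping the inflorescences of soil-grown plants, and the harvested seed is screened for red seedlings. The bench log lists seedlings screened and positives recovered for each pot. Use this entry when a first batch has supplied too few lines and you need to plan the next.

First check whether the route depends on regenerating shoots from infected tissue. With Chinese cabbage cotyledonary petioles it does, and Agrobacterium can roughly halve shoot production. The response there is to germinate donor seed on 50 µM tenoxicam, omit it from later media, where it brings no apparent gain, and retune NAA on inoculated explants, which may need more.

Here the genes come from cabbage, but the transformants arise as seed on intact Arabidopsis plants. There is no regeneration stage to protect and no shoot medium to adjust. Follow the standard floral dip.

1. **Size the batch from the log.** Divide the number of lines needed by the usual positives per pot, then add spare pots, because yields vary.
2. **Choose healthy plants with many unopened buds.** The bacteria need to reach developing ovules. Remove existing siliques, which would only contribute untransformed seed.
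3. **Prepare fresh inoculum.** Resuspend the bacteria to an OD600 of about 0.8 in 5% sucrose with 0.02–0.05% Silwet L-77. The surfactant helps the suspension enter the buds.
4. **Dip the inflorescences for several seconds.** Agitate gently so that all the buds are wetted.
5. **Cover the plants overnight, away from strong light.** Humidity favours transformation, and shade prevents overheating.
6. **Grow to maturity and harvest each pot separately.** Separate packets keep the origin of every line traceable.
7. **Sow the dried seed and pick red seedlings.** Divide positives by seedlings screened, so that batches of different sizes can be compared.
8. **Genotype the positives and retain several lines per construct.** Expression varies with insertion site, so one line cannot establish a phenotype.

If recovery stays low, check plant health, bud stage and the inoculum before dipping again.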